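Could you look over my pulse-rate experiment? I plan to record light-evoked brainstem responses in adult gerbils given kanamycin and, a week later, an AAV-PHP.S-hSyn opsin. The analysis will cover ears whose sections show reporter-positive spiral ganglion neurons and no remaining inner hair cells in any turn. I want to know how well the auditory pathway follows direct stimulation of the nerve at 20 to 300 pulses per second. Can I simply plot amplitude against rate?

Yes, plot amplitude against rate and read it as the response to direct neuronal stimulation. That reading would need more support in ears retaining inner hair cells, because AAV-PHP.S with hSyn can put opsin into those cells in gerbils. You would then count how many were present and how many were labelled. Your ears have none left to respond to light, so a further hair cell control would add nothing.

Hold pulse energy and fibre position constant, interleave the rates, and normalise each ear's first-wave amplitude to its value at the slowest rate. Go ahead with the groups you planned.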